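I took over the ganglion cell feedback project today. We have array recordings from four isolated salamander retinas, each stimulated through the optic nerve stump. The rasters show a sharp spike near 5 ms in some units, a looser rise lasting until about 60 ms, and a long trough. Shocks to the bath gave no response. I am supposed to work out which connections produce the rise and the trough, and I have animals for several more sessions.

Coupling is the tempting explanation for the rise, but nerve stimulation might alter excitability directly. Neither the silent bath control nor a rise in units lacking antidromic spikes excludes that. Each phase needs its own test, and step 3 matters most.

1. I will keep units firing above 1 Hz, so troughs are detectable, and deliver 200 shocks in darkness, 1.5 seconds apart.

2. My bin edges will be 0, 10, 20, 40, 80, 160, 320 and 640 ms. I will compare each bin's rate with the 320 ms before the shock, bootstrapping trials with Bonferroni correction. Raw traces must confirm antidromic latency before I call the first bin direct activation.

3. I will follow those same units into 100 µM meclofenamic acid to block gap junctions. A lost trough confirms drug action. Any rise that survives cannot be credited to coupling.

4. Separately, I will block inhibition with 100 µM picrotoxin and 1 µM strychnine. A trough sensitive to both treatments points to coupled inhibitory amacrine cells.

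5. I will raise potassium to 13 mM, replacing sodium, and see whether more units are excited while the antidromic fraction holds steady. That would only be suggestive, since potassium also changes the network and which units qualify.

6. If we add flicker, I will fit spike probability against the filtered stimulus with a sigmoid at each delay, leaving both bounds free. A higher floor indicates nonspecific firing, and a lower ceiling indicates reduced gain.

For now I can report only that the rise requires nerve stimulation. If it survives blockade, a transient intrinsic change becomes plausible, although incomplete block, excitatory synapses and efferents remain possible. Support for that idea is thin, so I will check the units without antidromic spikes as their own group. None of this questions coupling's role in natural correlated firing.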